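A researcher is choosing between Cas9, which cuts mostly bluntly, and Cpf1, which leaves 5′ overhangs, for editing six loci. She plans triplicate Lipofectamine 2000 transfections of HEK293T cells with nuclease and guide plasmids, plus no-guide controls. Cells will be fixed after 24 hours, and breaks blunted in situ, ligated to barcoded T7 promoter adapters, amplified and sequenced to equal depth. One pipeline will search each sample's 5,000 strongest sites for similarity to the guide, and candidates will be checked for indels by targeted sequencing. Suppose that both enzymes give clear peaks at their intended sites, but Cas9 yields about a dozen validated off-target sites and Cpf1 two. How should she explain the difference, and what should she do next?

Before crediting the enzyme, she should ask whether the assay sees both kinds of break. Staggered Cpf1 ends would ligate poorly to a blunt adapter if left untreated, but her protocol blunts them first, and short 5′ overhangs are readily filled in by polymerase. The clear peaks at the intended Cpf1 sites show that this works in her cells, and off-target cuts should have much the same ends. To turn twelve sites into two, capture would probably need to be several times worse, which should also weaken those on-target peaks. She could miss a marginal site, but end structure is unlikely to explain the gap.

The other reasonable concern is that Cpf1 might simply be less active with these guides, leaving its off-target cuts below detection. Clear on-target peaks argue against a gross deficit, although they are snapshots of unrepaired breaks. Comparing on-target indel frequencies during her targeted sequencing will show whether the two enzymes deliver similar amounts of editing.

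The likeliest explanation is that Cpf1 really is more specific with these guides in these cells. That fits its generally lower tolerance of mismatches across much of the guide-target duplex, and its TTTV PAM is also rarer than Cas9's NGG, leaving fewer near matches available to cut. The advantage comes from target recognition, so she need not attribute it to the overhangs.

Next she should compare on-target and off-target indel rates locus by locus, and choose Cpf1 wherever it edits efficiently enough. She should check where its two off-target sites lie and redesign those guides if the edits matter. Where Cpf1 edits poorly, another guide or a high-fidelity Cas9 is a sensible alternative. If she wants to establish the mechanism, mapping mismatch positions in the validated sites and testing deliberately mismatched guides would be the direct follow-up.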